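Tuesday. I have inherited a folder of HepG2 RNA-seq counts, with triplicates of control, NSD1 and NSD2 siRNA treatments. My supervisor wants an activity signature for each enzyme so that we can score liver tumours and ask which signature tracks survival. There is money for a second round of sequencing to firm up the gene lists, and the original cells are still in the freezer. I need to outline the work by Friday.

I could simply take the top changing genes, but I would get a list even if the siRNA had no enzyme to remove. That is a real risk, because HepG2 has almost no NSD1 message, around a hundredth of TBP at most. I might end up relating patient survival to an siRNA's side effects.

So I will start with the controls, computing 1,000,000 × gene value / protein-coding total for both enzymes and TBP, then repeat that in a public dataset. Anything under about 1 worries me.

Low RNA doesn't prove there is no protein, and published NSD1 phenotypes can't tell me what our cells contain. I'll thaw a vial for RT-qPCR and a western, with an NSD1-positive line and a no-reverse-transcriptase control. I want raw Cts, since percentage knockdown near background tells me little.

If a band of the right size vanishes with siRNA, NSD1 stays. Otherwise its signature must come from an expressing line, and that is where I'll spend the new libraries. I should also flag that NSD2 targets found without NSD1 may not carry over to tumours expressing both.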